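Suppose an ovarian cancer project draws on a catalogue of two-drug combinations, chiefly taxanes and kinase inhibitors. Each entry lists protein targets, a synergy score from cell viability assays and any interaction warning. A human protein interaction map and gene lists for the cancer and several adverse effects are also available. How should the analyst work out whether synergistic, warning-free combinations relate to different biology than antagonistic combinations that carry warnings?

Start with what a combination becomes on the map: the union of two target lists. Shortest-path separation reduces its relation to a gene list to counts of links along the best routes. For that to distinguish benefit from harm, being near disease genes would have to come apart from being near toxicity genes. For these drug classes on human STRING, the two go together. In most cancers, synergistic, warning-free pairs are nearer both than antagonistic, warned pairs are. Perhaps their targets are more plentiful or more central, or perhaps the distances pick up real toxicity that no warning records.

We therefore ask a different question, namely which genes receive most of a signal spreading from the targets.

1. Take STRING edges scoring above 400, and scale each column of the adjacency matrix to sum to one, giving W.
2. Let p₀ divide a total probability of one among the pair's pooled targets. Iterate p ← 0.5Wp + 0.5p₀ until it settles. This is a random walk with restart probability 0.5.
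3. The targets score highly by construction, so remove them and sort the remaining probabilities.
4. To discard the faint tail, join the curve's endpoints with a line, find the point farthest from it, and keep the genes above that point.
5. We want sets concentrated at the top, so run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.
6. Compare the groups' normalized enrichment scores within ovarian cancer, testing each direction.

This mostly pulls the signals apart. Disease scores are higher for the synergistic group, while general toxicity and liver injury scores are higher for the warned group. Cardiotoxicity and neurotoxicity remain higher for the synergistic group.

Finally, the groups differ in both synergy and warning status, so a gap between them need not measure harm. Use the enrichment scores to describe how the ovarian groups differ, and take any persistent heart or nerve signal to measured toxicity data.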